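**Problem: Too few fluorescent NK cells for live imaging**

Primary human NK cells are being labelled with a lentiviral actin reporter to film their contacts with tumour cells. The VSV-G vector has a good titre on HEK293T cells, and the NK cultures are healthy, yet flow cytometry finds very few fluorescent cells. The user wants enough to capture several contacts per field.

**Likely causes:** NK cells carry little of the VSV-G receptor, so the HEK293T titre flatters this vector. Ordinary medium is also too thin for efficient transduction. A larger dose corrects neither problem.

**Remedy:** First obtain the reporter with a baboon endogenous virus (BaEV) envelope, whose receptors are abundant, and titre it on NK cells. Thickening alone will barely help VSV-G.

Next, use methylcellulose to bring the complete transduction mixture to 3 centipoise, verified by viscometer at 37°C. Do not overshoot, because efficiency falls again at higher viscosity. Incubate 100,000 week-expanded cells with vector and 100 U/mL IL-2 in 200 µL for 24 hours, then wash in warm medium. Expect around five to eight times the labelling that BaEV gives in plain medium, with no evident loss of viability. Skip commercial enhancers, which are weaker and give no further lift.

**Verification:** Supporting evidence covers few donors, so keep an unthickened well from each of yours. Score fluorescence after about nine days, once carried-over protein has faded. If nothing improves, check final viscosity and receptor expression.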